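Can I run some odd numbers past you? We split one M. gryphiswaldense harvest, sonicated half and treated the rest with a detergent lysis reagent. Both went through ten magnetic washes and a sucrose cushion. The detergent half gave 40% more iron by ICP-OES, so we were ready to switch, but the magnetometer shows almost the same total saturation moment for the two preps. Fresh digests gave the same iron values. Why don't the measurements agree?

Both measurements are probably right. ICP-OES counts all iron, whereas saturation moment essentially counts magnetite, so your detergent half seems to contain the same amount of magnetite plus some weakly magnetic iron.

The likeliest source is incomplete lysis. Unbroken cells follow the magnet and can pass through the cushion, carrying ferritin-like and other cellular iron that would otherwise wash away. Depending on growth conditions, that can be over half their iron, so a minority of cells left intact could explain your gap. Next is cellular iron precipitated or trapped in aggregates after detergent stripped the membranes. Oxidation of exposed crystals could contribute, but your moment per iron is down about 29%, and even complete conversion to maghemite would cost only around 15 to 20%.

First calculate each moment per gram of iron, after subtracting the linear background. Pure magnetite gives about 127 emu/g Fe at room temperature, and I'd expect the sonicated half to be much closer. Then examine both by phase contrast or, better, TEM across many low-magnification fields. Cells and ghosts indicate poor lysis, while bare crystals in amorphous material indicate stripping and carryover. Run a reagent blank by ICP if you haven't already.

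The most useful test is to sonicate an aliquot of the detergent prep, rewash it and measure both fractions, alongside a control that is only rewashed. If sonication clears the cells and moves extra iron into the supernatant while the moment stays with the magnet, you have good evidence of cell carryover and have found the cleanup. If the iron stays put, Mössbauer spectroscopy can identify the iron phases.

I'd stay with sonication and compare future yields by moment per gram of cells. Check lysis too, since the moment also counts crystals still inside cells.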